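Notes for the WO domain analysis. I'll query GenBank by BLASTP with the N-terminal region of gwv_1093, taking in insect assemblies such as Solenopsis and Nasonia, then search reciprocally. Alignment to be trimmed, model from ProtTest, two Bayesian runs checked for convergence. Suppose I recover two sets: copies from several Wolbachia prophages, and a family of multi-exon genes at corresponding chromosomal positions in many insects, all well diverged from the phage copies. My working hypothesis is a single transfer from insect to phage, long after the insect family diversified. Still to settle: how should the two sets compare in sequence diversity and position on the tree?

A single transfer samples one gene from one branch of an existing family. The insect copies keep all the divergence accumulated since their common ancestor, whereas the phage copies start from one sequence and can only diversify from the time of transfer.

Could the insect hits be Wolbachia prophage DNA misassembled into the host genomes? Such sequences should closely resemble phage copies, lack spliceosomal introns, and sit on stray contigs or at inconsistent positions. These are well diverged, have multiple exons and occupy corresponding positions in many insects. Separate assembly errors would not produce that pattern, so I can treat them as real insect genes.

The insect set should therefore be the more diverse, with larger pairwise distances and deeper branches, broadly following insect relationships within each orthologous group. The phage copies should be more similar to one another and form one well-supported clade. On a suitably rooted tree, that clade should be nested within the insect family, next to the closest sampled relatives of the donor, making the insect sequences paraphyletic. Faster evolution after transfer may give it a long stem, consistent with its divergence from all the insect copies.

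Insect genes nested within a more diverse phage family would favour the opposite direction, and several separate phage clades would suggest multiple transfers. My hypothesis predicts one compact phage clade inside a broader, older insect radiation.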